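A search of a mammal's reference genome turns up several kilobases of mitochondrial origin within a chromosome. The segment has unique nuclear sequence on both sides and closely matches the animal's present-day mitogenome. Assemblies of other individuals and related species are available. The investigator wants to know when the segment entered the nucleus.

**1. Why does the close match not establish a recent arrival?**

Mitochondrial reads are abundant, and assembly or polishing may put their bases into a correctly placed insertion. Unique flanks vouch only for location. If a true divergence of 10% shrinks to 2%, a distance-based age becomes about five times too young.

**2. What should be measured before any date is calculated?**

Use the flanks to find the same locus in independent assemblies. Align every copy to one mitogenome, doubled end to end to allow for circularity, and compare the identities. Merely finding the insertion again is insufficient. Orthologues should score almost equally, so distrust one that stands several points higher.

**3. How does the outcome decide the next move?**

Agreement allows dating, and empty sites in close relatives make youth credible. If copies disagree, rebuild the segment from raw long reads anchored in its flanks. This also tests the overwriting explanation, which is inferred and has not been demonstrated. Without corroboration, call the identity unverified and the insertion possibly much older than it appears.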